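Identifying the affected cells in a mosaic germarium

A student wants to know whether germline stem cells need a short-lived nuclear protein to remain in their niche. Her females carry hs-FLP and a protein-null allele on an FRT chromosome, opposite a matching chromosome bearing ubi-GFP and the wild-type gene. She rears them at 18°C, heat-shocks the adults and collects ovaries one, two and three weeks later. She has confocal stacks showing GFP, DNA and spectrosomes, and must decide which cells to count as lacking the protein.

Read the affected cells directly from the marker, scoring GFP-negative germ cells as mutant and GFP-positive cells as retaining a functional gene. Mitotic recombination removes GFP and the wild-type allele from a daughter cell in the same event.

Fluorescence is a less reliable guide when Gal4 drives a hairpin, because weak or earlier driver activity can deplete protein in cells with no visible reporter. Thus c587 knockdown can extend beyond escort and early follicle cells into cap cells, even when flies are reared at 18°C and warmed only as adults. These females carry no driver or hairpin. Their protein loss follows genotype, so ordinary clonal analysis applies.

1. Identify stem cells by their contact with cap cells and their anterior spectrosomes. Classify each as GFP-positive or GFP-negative, examining its full depth in the stack so that a poorly sampled cell is not mistaken for a clone.

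2. Prepare control clones with a wild-type FRT chromosome, using the same heat shocks and collection times. Normal stem cells also turn over, and these clones supply the baseline.

3. At each time, divide the number of germaria containing at least one GFP-negative stem cell by the total number scored. Beginning at one week allows inherited GFP and a short-lived target protein to decay.

4. Divide each later frequency by the one-week frequency for that genotype. This allows for differences in initial clone frequency. Also record marked cysts in ovarioles that no longer have a marked stem cell, since at later times they indicate recent loss.

5. Compare the mutant and control time courses across independent females. A faster decline of mutant clones supports a requirement within the stem cells themselves.

Cap cells can be drawn as retaining the gene. They have stopped dividing before the adult heat shock and therefore do not form mitotic clones.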